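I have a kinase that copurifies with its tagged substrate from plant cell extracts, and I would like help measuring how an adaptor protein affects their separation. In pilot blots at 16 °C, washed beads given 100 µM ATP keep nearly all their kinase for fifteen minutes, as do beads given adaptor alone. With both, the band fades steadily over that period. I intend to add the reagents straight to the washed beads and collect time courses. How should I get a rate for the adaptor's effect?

Go ahead with direct addition. It causes trouble when isolation leaves a normally ADP-bound, stalled kinase with an empty pocket, as seems to happen with aPKC–Par6 on Lgl. ATP alone then strips most of the kinase within minutes, and you must preload Mg-ADP to see the regulation. Your washed complex stays together in ATP alone, so that bypass is not occurring and preloading has nothing to correct.

1. Divide one batch of washed beads into equal portions in your pilot buffer, including its magnesium, and bring them to 16 °C. A common batch gives every condition the same starting material.

2. Set up four conditions: buffer, ATP alone, adaptor alone, and adaptor with ATP. Match the volumes and the amount of adaptor storage buffer.

3. Take a time-zero sample. Add the adaptor at your pilot concentration, followed immediately by 100 µM ATP, in the tubes that call for them.

4. Sample at 2.5, 5, 10 and 15 minutes. Separate the beads at once, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer. Keep the handling time constant, since release can continue during the wash.

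5. Blot for kinase and substrate within the linear range of detection. Divide the kinase signal by the substrate signal to correct for bead loss, then divide by the time-zero ratio to obtain F(t).

6. Fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau and k is the rate constant. The initial rate is k(1 − P). For nearly flat curves, use the early slope, because they cannot define a plateau.

7. Compare the combined reaction with ATP alone across independent preparations, keeping that control in every run. If its slope is indistinguishable from zero, report both rates with their uncertainties instead of a fold change.

These rates will show how strongly the adaptor promotes release, although they will not identify which molecular step it changes.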